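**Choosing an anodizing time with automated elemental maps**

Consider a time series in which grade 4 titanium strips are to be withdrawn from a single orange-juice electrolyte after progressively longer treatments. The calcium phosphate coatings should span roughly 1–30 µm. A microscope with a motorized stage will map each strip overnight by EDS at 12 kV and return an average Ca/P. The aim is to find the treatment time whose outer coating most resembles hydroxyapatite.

Each pixel in an EDS map is a spectrum of X-rays generated at and beneath the point where the beam lands. A map of an intact strip is thus a large collection of face-on measurements. Averaging them reduces noise but preserves any systematic offset.

For coatings of this kind, face-on Ca/P can exceed the cross-sectional value by several tenths, and thickness gives no protection. The strip mapping nearest 1.67 may have no detectable hydroxyapatite, while one that appears too rich in calcium may consist mostly of it. Treatment times should therefore be ranked on polished sections, whose ratios are more consistent overall with X-ray diffraction (XRD).

Begin by checking calibration against flat hydroxyapatite. Acquire the maps and thin-film XRD patterns next, as cutting destroys the strips. Then section a strip from every time point and mount it in conductive epoxy. Wet grinding at 220 grit, followed by 9 µm diamond and 0.02 µm colloidal silica, gives a workable finish.

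Cross each coating with three line scans at 12 kV and 5,000–10,000×. For thick coatings, record three points per micrometer and divide atomic percent calcium by atomic percent phosphorus over the outermost 2 µm. For those about 1 µm thick, use ten points per micrometer over the outermost 0.5 µm, although some signal will come from outside this band. Section ratios are not proven accurate in absolute terms, and a mixture of phases can read low despite containing hydroxyapatite.

The origin of the offset remains open. Face-on spectra may combine different depths, or wet polishing may remove a calcium-rich residue. Comparing maps with sections reveals a gap without distinguishing these causes, and agreement at one time point does not clear the rest. Tabulate both values, select the treatment time from the section ranking, and follow XRD wherever it and the ratio disagree about hydroxyapatite.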